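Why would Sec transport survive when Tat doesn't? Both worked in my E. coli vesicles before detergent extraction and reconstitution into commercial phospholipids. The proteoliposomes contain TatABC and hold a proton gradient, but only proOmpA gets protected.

My best bet is that you've lost MPIase, an inner membrane glycolipid that appears to recruit Tat precursors. Tat seems to require it, whereas Sec transport is only stimulated by it. It probably recovers poorly from detergent extracts, and commercial phospholipids won't reliably supply it.

Make liposomes with MPIase purified from E. coli and dioleoylglycerol, each at about 25% of phospholipid. Mix proteoliposomes with these 4:1 for 5% final, freeze, thaw and sonicate three times, then extrude through 0.4 µm pores. The requirement isn't widely confirmed, so compare against fusion with dioleoylglycerol-only liposomes and include a twin-lysine control. Count protected precursor too, since the signal peptide may stay uncleaved.

Next, the proton motive force may be too weak for Tat. SecA can drive proOmpA through on ATP alone, whereas E. coli Tat transport in vesicles depends mainly on the electrical potential, which a pH gradient doesn't demonstrate. Check it with oxonol VI against your native vesicles. Inward transport needs a sustained, inside-positive potential, best supplied by co-reconstituted bo3 oxidase with ubiquinone-1 and DTT, or ATP synthase with ATP. Omit valinomycin when pumping.

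Third is damaged or unbalanced machinery. TatA largely separates from TatBC in detergent and works best in excess, so detecting all three proves little. Compare subunit ratios with the starting vesicles, check TatBC by blue native PAGE, and test orientation by protease accessibility. If these look wrong, extract in digitonin and add extra TatA during reconstitution.

If your bulk lipid mix is synthetic, try E. coli polar extract or roughly 70:20:10 PE, PG and cardiolipin.

Measure the potential while you source MPIase. If adding it back fails, compare binding of twin-arginine and twin-lysine precursors by crosslinking to TatC, since both bind membranes containing MPIase. Loss of specific binding points to TatBC, while good binding with a good potential points to TatA or lipids. Expect low activity, and keep fusion of native vesicles with liposomes as your detergent-free fallback.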